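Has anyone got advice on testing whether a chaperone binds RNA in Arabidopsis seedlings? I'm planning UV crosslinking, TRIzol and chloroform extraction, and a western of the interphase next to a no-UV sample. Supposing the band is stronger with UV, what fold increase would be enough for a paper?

No fold increase settles it. In HeLa cells, UV boosts some interphase proteins that lack detectable RNA. Whether seedlings do likewise is unsettled, so check. Clean your complexes by slow precipitation with lithium chloride in isopropanol, divide them equally, and digest one half with RNase. Blot both beside lysate and no-UV material. Bound RNA slows a protein, so look for its normal-size band clearly strengthening on digestion, only with UV. If it does, report binding. If not, the gel may have missed it, so run an independent in-cell assay before claiming anything.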